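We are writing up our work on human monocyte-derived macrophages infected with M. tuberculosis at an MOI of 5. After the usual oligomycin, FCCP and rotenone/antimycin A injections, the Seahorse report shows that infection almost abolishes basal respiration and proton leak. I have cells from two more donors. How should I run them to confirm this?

Part of that drop may be a subtraction error. FCCP can inflate infected macrophages' oxygen consumption after rotenone/antimycin A, sometimes beyond baseline, driving both parameters toward or below zero.

For each donor, infected and uninfected, add six matched wells that get vehicle in place of FCCP. Average their normalized minima after rotenone/antimycin A, separately for each group. Subtract that background from the last baseline reading for basal respiration, and from the oligomycin minimum for leak. The effect is not widely tested, so compare final rates with and without FCCP in your donors.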